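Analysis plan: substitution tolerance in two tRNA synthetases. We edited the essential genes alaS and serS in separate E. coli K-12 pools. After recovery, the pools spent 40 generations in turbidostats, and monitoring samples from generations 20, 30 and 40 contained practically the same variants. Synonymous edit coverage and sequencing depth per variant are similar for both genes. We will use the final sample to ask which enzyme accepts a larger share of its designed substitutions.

We will score the final sample directly. Presence overstates tolerance when pools are read soon after editing, because defective variants linger for different times in different genes. Such pools need further growth, initially about 15 generations. Ours have had 40, and both had stopped losing variants by generation 20, so more passaging would add little.

For each gene, we will count substitutions with at least ten reads and divide by the number designed. We will compare these fractions without adjustment, as tolerance under our growth conditions.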